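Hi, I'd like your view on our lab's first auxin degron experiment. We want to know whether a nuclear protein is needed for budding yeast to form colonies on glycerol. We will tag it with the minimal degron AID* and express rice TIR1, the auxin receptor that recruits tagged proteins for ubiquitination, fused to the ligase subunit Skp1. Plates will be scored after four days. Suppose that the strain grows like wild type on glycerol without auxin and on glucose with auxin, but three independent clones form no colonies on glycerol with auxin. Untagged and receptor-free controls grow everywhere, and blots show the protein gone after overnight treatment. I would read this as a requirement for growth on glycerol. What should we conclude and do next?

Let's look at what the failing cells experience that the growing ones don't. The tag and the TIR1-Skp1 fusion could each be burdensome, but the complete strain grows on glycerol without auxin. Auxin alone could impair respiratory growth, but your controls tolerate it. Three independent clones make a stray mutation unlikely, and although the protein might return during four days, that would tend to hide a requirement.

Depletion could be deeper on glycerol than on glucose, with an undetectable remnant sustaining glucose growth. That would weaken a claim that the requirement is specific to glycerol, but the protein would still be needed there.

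What remains is whether this particular receptor removes the protein well enough, and soon enough, for the plates to mean what you think. You have not measured how quickly the Skp1 fusion acts, and that would matter if you were sampling in the first hour or two. But your blots show the protein gone overnight, and you score after four days. A visible colony takes about twenty doublings, while an overnight delay on glycerol allows only a handful. Slow or incomplete degradation would also push the result towards growth, so it cannot account for empty plates. A faster receptor would tell you nothing more here.

The same depleted strain grows on glucose with auxin, so running the degradation system is not generally lethal. The defect appears when loss of the protein meets a carbon source that must be respired, and it does so in all three clones.

I would conclude that the protein is required for colony formation on glycerol under your conditions, and keep the strain as it is. Next, add back an untagged copy as the routine rescue, which should restore colonies on glycerol with auxin. Alongside that, start on the mechanism by testing growth on ethanol and measuring oxygen consumption after overnight depletion, to see whether the defect concerns respiration generally or glycerol use in particular.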